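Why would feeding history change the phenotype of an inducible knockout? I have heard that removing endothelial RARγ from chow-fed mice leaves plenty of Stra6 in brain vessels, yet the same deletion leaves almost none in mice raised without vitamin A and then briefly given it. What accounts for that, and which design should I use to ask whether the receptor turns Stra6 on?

The difference is real in vessels of the rostral medial accumbens shell and posterior ventral cochlear nucleus, but its cause has not been settled. Most likely, chow-fed knockouts retain Stra6 made before deletion. It is also possible that another receptor maintains it, or induces it too slowly to show within a week.

You can choose a design without resolving that. On chow, expression is established before you remove the receptor. Starting with Stra6 low lets you watch whether it can rise without RARγ, and over one week it mostly cannot.

Use vitamin A-free food from embryonic day 14, first for the dam and then for the weanlings. Give four-week-old knockouts and Cre-negative littermates three daily intraperitoneal doses of 2 mg tamoxifen. At five weeks, move some of each genotype to 14,000 IU/kg and leave the others depleted. Stain everyone at six weeks, subtract each genotype's depleted signal from its refed signal, and compare the increases.

Maintenance of existing Stra6 is a separate question. Yours is about turning it on, so use the refeeding design.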